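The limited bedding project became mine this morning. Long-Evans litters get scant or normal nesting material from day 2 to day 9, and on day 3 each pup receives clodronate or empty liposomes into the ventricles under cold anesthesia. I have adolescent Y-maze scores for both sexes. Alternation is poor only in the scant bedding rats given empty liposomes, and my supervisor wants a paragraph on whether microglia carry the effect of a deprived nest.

Which of these rats shows me what scant bedding does alone? None does, since all were chilled, injected and given particles that microglia swallow. Empty liposomes can change those cells in newborns. If the deficit takes both challenges, clodronate could be preventing something we helped cause.

For now I will write: "Limited bedding impaired alternation in rats given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the injection procedure."

That alternative rests on thin evidence, so I should test it. The next cohort needs uninjected, saline, empty liposome and clodronate pups in both bedding conditions. For each sex and treatment, I will subtract the normal bedding mean from the scant bedding mean, then compare those differences using interaction contrasts with confidence intervals.

If all three controls show a similar deficit and clodronate shrinks it, our claim has support. A deficit with empty liposomes alone points to the vehicle. If saline rats share it and uninjected rats do not, I will suspect the procedure.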